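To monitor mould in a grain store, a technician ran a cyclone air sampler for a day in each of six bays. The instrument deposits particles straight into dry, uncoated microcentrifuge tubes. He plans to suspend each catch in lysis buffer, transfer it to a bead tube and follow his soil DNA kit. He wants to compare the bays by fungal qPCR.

**1. When does moving spores off a collector put the whole signal at risk?**

The danger arises when spores are stuck to adhesive film. Soaking that film in acetone or ethanol, discarding it and extracting the evaporated liquid can leave nothing that amplifies. Such film belongs in the bead tube, as long as its glue tolerates beating.

**2. Does the technician need to change his plan?**

He does not. His catch lies in uncoated tubes, so there is no adhesive to release it from. The particles travel into the extraction in the lysis buffer itself, and the ordinary kit procedure is appropriate.

**3. How does he get from tubes to a comparison?**

He vortexes each catch in the kit's volume of lysis buffer, spins briefly, resuspends it and transfers everything. He then beats and purifies it alongside an unused collection tube treated identically. From standards he fits Cq = m × log10(copies) + b. Total copies equal 10^((Cq − b)/m) × elution volume / template volume. Dividing by the air volume sampled lets him compare bays.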